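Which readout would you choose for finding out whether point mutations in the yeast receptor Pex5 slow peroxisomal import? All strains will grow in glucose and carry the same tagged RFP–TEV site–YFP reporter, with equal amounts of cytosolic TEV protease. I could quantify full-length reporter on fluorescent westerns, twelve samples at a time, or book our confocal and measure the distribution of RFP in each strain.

Best answer: Your two readouts differ in whether the evidence can change after the event being timed. Counting survivors works only if arrival makes them safe. When cargo travels folded, an enzyme clinging to it can arrive as well and reduce the count afterwards.

TEV probably does this in peroxisomes. Reporter delivered promptly by normal Pex5 could be cleaved inside and give the same bands as reporter caught waiting in a mutant's cytosol. A substantial defect might be scored as harmless.

Book the confocal, because late cleavage leaves RFP inside while early cleavage strands it outside. Use a protease level that gives measurable red signal in both compartments, and keep acquisition settings fixed. Mark peroxisomes with YFP, subtract background, and take B as their mean RFP brightness over that of the cytosol. Then calculate the imported fraction as f = Bv/(Bv + 1 − v), where v is the peroxisomal share of cell volume. The usual value is about 0.0085, but import mutants may alter it, so estimate it for each strain from organelle size and number. Compare each mutant's f with that of wild type.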